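A hasty reader of an AlphaFold 3 model might decide that a receptor opens without any partner. But the program can tuck the receptor's own tail into the partner's cavity, where it probably props the structure open. The test is to predict again without the tail. In general, a system given nothing may furnish its own substitute.

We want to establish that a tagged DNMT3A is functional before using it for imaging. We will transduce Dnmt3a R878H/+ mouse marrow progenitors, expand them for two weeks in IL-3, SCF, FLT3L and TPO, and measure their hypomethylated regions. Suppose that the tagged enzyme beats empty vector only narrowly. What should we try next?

Here too, the baseline contains a version of the thing being tested, which can make an addition seem weak.

| Role | Receptor model | Marrow assay |
|---|---|---|
| Supposed blank | No partner | Empty vector |
| Internal substitute | Receptor's tail | Residual DNMT3A |
| Shift in baseline | Toward open | Toward methylated |
| Removal | Trim the input | Delete Dnmt3a |

The cases share a logic, though no mechanism. The danger is rejecting a perfectly good tag.

**What to know:** Despite their dominant-negative mutation, R878H/+ cells regain some methylation in this culture, probably because it maintains DNMT3A expression. Dnmt3a-null cells regain very little.

**What to try:** Compare the empty-vector cells with fresh mutant marrow at the same regions. Then repeat in Dnmt3a-null progenitors, with empty vector, tagged enzyme and untagged enzyme side by side. A functional construct should stand well clear of that low control. This works for DNMT3A itself, but cofactors such as DNMT3L cannot rescue null cells.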